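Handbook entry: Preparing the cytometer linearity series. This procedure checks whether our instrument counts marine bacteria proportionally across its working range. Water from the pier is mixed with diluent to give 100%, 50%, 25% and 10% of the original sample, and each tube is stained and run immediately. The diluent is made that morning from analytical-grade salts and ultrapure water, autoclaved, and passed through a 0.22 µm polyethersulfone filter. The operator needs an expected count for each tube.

1. Confirm the diluent's source. Filtered natural coastal seawater commonly retains about a tenth of its prokaryotes, favouring small cells and particular taxa, and these must be added to expected counts. This diluent comes from salts and ultrapure water, so it has no seawater community to carry over.

2. Calculate each expected count as N × D, the undiluted count times the sample fraction, because only the pier water supplies cells.

3. Subtract the stained diluent blank as usual, since it represents background, then plot measured against expected counts to assess linearity.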